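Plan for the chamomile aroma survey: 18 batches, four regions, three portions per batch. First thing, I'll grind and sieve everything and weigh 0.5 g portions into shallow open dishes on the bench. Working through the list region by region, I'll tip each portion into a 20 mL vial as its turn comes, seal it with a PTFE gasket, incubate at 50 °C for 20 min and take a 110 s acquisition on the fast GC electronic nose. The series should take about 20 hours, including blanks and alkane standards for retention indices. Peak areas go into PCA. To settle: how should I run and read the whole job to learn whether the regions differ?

I'm wondering what material this weigh-everything-first routine suits. It works for stable powders analysed for nonvolatile constituents, and headspace methods tolerate queues when samples are already sealed. Both rely on the analyte staying put. Ground chamomile won't oblige, because grinding ruptures its oil glands and a thin, open layer evaporates freely.

Would the loss be large enough to matter? The first portion waits minutes and the last about 20 hours. Heavy constituents such as bisabolol oxides should largely remain, but the light esters, aldehydes and monoterpenes prominent in 50 °C headspace could fall substantially within hours. Since I'd be running region by region, that loss would track region. PCA would probably show convincing regional groups even for identical material, and neither blanks nor alkanes would reveal why.

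So I'd grind each batch briefly, then weigh and seal its portions immediately, with the same delay throughout. I'd run three blocks, each containing one portion of every batch in random order, ideally preparing each block fresh. A pooled sample, sealed likewise and run every eight or so vials, would track remaining drift. I'd check the PCA against run order, average the portions, and test region by permutation across the 18 batches. Only separation surviving those checks would count as regional.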